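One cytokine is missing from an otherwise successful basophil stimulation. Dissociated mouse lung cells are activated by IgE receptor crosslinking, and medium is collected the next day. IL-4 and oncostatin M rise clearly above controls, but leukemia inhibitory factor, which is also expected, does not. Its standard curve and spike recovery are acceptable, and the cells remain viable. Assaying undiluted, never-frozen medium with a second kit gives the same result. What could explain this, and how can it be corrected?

The likeliest explanation is that the medium is collected too late. After IgE receptor crosslinking in lung cultures, leukemia inhibitory factor (LIF) can be elevated at 3 hours but no longer at 24, while IL-4 and oncostatin M stay high. Spike recovery and a second kit only test the harvested medium, so neither would detect this. Collect at 3 hours, when background is also lower. Timing may vary between laboratories, so confirm it by collecting medium and cells from separate stimulated and control wells at 2, 3, 8 and 24 hours.

If early samples are also flat, LIF may be consumed by fibroblasts, endothelium and other cells carrying its receptor. To check, add about 200 pg/mL mouse LIF to live lung cultures, cell-free conditioned medium and fresh medium, with unspiked controls, and sample at 0, 4 and 24 hours. The results separate three possibilities.

1. If the spike disappears only with cells, uptake is the likely cause. Remove stromal cells by CD45 selection, or enrich basophils with CD49b beads, and harvest at 3 hours. To keep the mixture intact, try a blocking antibody against mouse LIF receptor, starting near 10 µg/mL 30 minutes before stimulation, and verify that it preserves the spike. Avoid neutralizing LIF itself, which can interfere with detection.

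2. If the spike persists and Lif mRNA rises, production is probably below the detection limit or hidden by stromal background. Enrich the basophils and start with 20,000 or more in 100 µL. Assay a lysate too, in case the protein is retained.

3. If the spike persists and Lif mRNA stays flat even in enriched basophils, crosslinking alone may be insufficient in your preparation. Try priming with IL-3 or adding IL-33, each at 10 ng/mL, with cytokine-only controls and ionomycin for comparison.

Loss without cells would instead suggest degradation or adsorption, for which earlier collection, carrier protein and low-binding plates help. Keep antibodies against IgE, FcεRI and CD200R3 out of the enrichment, since they can activate basophils prematurely.

If lung yields are limiting, stimulate marrow-derived basophils alone and with CD45-negative lung cells. LIF that disappears in coculture and returns with receptor blockade would be strong evidence of consumption.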